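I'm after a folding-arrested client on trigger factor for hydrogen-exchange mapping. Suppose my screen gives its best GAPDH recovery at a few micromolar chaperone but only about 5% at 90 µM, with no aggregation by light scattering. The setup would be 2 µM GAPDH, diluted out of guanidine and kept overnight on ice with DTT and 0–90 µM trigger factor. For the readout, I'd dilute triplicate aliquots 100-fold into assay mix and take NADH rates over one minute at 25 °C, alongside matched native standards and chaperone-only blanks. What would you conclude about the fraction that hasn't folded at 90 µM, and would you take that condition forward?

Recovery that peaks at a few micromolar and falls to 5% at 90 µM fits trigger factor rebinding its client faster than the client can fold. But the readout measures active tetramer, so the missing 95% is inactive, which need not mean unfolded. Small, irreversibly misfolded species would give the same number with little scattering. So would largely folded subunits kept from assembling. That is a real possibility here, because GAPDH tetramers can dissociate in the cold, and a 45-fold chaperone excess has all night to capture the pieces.

Would such subunits register in the assay? Dilution leaves only 20 nM GAPDH to find partners, while 0.9 µM trigger factor remains to rebind it. One minute could therefore miss most of a well-folded population, and miss more as chaperone rises. The native standards would not warn me, since they are already assembled. Eventual reactivation would not settle it either, because unfolded chains could also recover. Speed is more informative, since subunits that need only assemble should activate sooner than chains that must first fold.

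I would draw no conclusion yet about the unfolded fraction, and hold the 90 µM condition back while repeating its assay as a continuous trace beside freshly denatured GAPDH at the same final concentrations. Limited experimental evidence suggests that the assembly lag can last ten minutes or more. I would allow 30 to 60 minutes with ample substrate, longer if the slope is still rising, and calculate recovery from the steepest linear segment relative to native enzyme. If substantial activity appears well ahead of the denatured reference, the bound protein is probably largely folded, and I would not map it as a folding-arrested client.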